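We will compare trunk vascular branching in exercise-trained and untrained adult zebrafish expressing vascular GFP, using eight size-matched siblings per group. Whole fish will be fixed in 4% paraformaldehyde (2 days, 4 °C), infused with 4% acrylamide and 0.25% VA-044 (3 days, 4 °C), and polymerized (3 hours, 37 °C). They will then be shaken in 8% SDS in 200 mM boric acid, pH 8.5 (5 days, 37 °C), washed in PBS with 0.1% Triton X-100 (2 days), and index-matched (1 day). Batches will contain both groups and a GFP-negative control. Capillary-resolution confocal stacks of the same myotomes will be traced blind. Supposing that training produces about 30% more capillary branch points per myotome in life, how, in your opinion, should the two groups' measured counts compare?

The notable step is five days in 8% SDS, which strips lipids and can swell tissue, raising the question of whether capillaries will stretch or break. By then, however, the endothelial proteins, including GFP, have been fixed and anchored in a hydrogel that supports them. Swelling in such a gel is fairly smooth and mainly changes lengths and diameters. It leaves connections intact, so a count of branch points per anatomically defined myotome is insensitive to it in a way that a count per cubic millimetre would not be.

Occasional breaks or dim segments could cost some junctions. To distort the comparison, though, those losses would have to fall much more heavily on one group. Size-matched siblings processed in mixed batches and traced blind at the same myotomes give little reason to expect that, and a similar fractional loss preserves the ratio.

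I would expect the trained fish to show about 30% more branch points per myotome, within the sampling variation of eight fish per group.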